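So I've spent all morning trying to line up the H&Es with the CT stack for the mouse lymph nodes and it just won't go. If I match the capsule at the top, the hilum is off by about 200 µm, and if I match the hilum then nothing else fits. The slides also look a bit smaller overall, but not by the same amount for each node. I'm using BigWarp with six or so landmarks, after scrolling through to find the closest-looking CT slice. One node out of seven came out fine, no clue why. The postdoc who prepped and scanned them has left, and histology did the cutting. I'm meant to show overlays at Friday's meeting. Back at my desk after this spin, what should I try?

Most likely the sections were cut obliquely to your CT slices, and the good node happened to match. Uneven shrinkage is normal after processing.

1. Load the whole CT stack into BigWarp as the moving image, checking both pixel sizes and whether the slide is mirrored.
2. Rotate the CT until capsule, hilum and vessels match together, then export that plane. Just 6° gives about 200 µm of depth error across 2 mm.
3. Register in 2D with an affine transform and 10–15 well-spread landmarks, which absorbs shrinkage and knife compression.
4. Only then use thin-plate spline, checking against unused landmarks.

If one still won't fit, try a neighbouring section without folds or tears. For Friday, show the good node plus your best two, with stubborn ones side by side.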